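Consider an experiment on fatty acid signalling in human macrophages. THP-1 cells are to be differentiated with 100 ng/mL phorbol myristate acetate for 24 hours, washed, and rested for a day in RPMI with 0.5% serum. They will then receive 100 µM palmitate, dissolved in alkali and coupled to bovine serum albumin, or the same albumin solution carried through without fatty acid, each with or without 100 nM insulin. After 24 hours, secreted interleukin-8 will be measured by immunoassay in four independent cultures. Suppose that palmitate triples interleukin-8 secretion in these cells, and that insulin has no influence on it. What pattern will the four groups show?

The comparison depends on palmitate being the only meaningful difference between the albumin preparations. Albumin can carry endotoxin, which induces interleukin-8, but the control receives the same albumin, processed in the same way. Contamination would have to drive secretion close to its maximum to conceal the response, which is unlikely with ordinary low-endotoxin material.

Phorbol ester is another consideration, because it induces interleukin-8 strongly and its effect can outlast a wash and a day of rest. Basal secretion may therefore be substantial. However, it is shared by all four groups, and the supposed tripling already applies to cells in this state. The practical consequences are small: treatments should go on in fresh medium, so that interleukin-8 from the rest day is not counted, and supernatants should be diluted into the immunoassay's working range.

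The four groups should fall into two pairs. Taking albumin alone as 1, albumin plus insulin will be about 1, palmitate about 3, and palmitate plus insulin about 3. This is a main effect of palmitate, with no insulin effect and no interaction.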